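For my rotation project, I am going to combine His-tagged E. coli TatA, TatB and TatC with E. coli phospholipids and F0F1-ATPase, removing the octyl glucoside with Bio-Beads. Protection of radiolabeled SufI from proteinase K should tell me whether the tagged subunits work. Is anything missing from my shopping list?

Yes, you need purified MPIase. Without this glycolipid, those proteoliposomes are essentially inactive, and you would blame your tags even if they were harmless. Starting from an extract of active membranes would not supply enough either.

Mix your proteoliposomes 4:1 with liposomes containing MPIase and diacylglycerol, so that each ends up at 5% of phospholipid. Freeze, thaw and sonicate three times, then extrude at 0.4 µm. Count every protected SufI band, since the signal peptide can stay attached. Get the MPIase before you thaw any protein, and judge the tags only in supplemented vesicles.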